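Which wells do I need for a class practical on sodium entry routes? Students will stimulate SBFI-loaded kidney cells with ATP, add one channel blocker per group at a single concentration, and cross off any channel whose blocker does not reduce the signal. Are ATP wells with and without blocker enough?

No, students might cross off a real route. In gastric HGT-1 cells, the TRPM5 blocker TPPO at 500 μM increases the SBFI signal, alone or with caffeine, although caffeine's response largely needs TRPM5.

See whether your kidney cells do anything similar. Before class, run matched solvent, ATP, blocker, and blocker plus ATP at your intended concentration and two lower ones, including dye-free blocker wells. Hand out only concentrations that should block without moving baseline or background, and teach reductions as supporting evidence. For channels lacking such a concentration, supply verified knockdown cells.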